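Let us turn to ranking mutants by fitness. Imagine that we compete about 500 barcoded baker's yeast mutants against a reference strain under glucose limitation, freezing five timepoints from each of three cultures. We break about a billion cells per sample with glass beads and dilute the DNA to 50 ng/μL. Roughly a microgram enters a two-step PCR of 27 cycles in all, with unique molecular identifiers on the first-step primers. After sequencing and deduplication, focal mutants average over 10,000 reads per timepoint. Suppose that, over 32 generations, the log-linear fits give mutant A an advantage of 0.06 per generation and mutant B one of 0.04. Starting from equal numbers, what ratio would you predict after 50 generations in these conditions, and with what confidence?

The reference cancels when the two mutants are compared, leaving a difference of 0.02 per generation. With slopes in natural logarithms, the log ratio of A to B rises by 1.0 over 50 generations.

One possible weakness is that the reads might overstate the number of molecules sampled. A haploid yeast genome weighs about 0.013 pg, however, so a microgram contains roughly 75 million copies. That is about 150,000 per mutant in an even pool, or 15,000 even if the reference takes up nine tenths of it. The billion cells are ample, and deduplicated counts already represent separate tagged molecules. Counting noise is therefore about 1% per point. The identifiers remove most amplification bias, and any constant barcode or extraction bias shifts the intercept without changing the slope.

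With five evenly spaced timepoints and three cultures, that noise gives a standard error of roughly 0.0003 on the fitness difference, or under 2% on the predicted ratio. Variation between cultures will probably be larger. Even so, an error of 0.002 to 0.004 per generation would move the prediction by only about 10 to 20%, and it would take 0.02 to erase the advantage.

The other consideration is extrapolation, since new adaptive mutations or a changing population could bend the trajectories. Those effects would have to alter A and B differently and substantially within just 18 additional generations. If the measured trajectories are straight and agree across cultures, that is unlikely.

The prediction is about 2.7 cells of A for every cell of B, or 73% A within the pair. A rough working range is 2.2 to 3.3, with the formal interval best taken from the three within-culture slope differences. Confidence that A outcompetes B under these conditions is high.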